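Mice given optogenetic brain stimulation explore a new maze arm no less than controls, so memory must be intact. That reading can be wrong. Light delivered during the delay and test can reduce even controls lacking the light-sensitive protein to chance, possibly by distracting them. No preference remains to be lost.

Similarly, an antibody meant to kill HIV-infected cells is tested alongside a drug that wakes dormant virus. In some donors' cells, that drug alone lowers the later viral readout, perhaps by exhausting responsive cells, and may conceal the antibody's contribution. Both controls have already travelled in the direction the treatment should go.

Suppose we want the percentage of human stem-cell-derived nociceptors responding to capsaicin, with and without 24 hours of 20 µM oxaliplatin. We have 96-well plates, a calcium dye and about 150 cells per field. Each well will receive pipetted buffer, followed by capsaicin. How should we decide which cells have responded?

The obvious benchmark involves doing something to the cells, and a benchmark that imitates the stimulus hides its effect. Buffer, like the light or the waking drug, can act alone, because oxaliplatin can make these neurons mechanically responsive. A cutoff built from those responses would undercount capsaicin responders and could even reverse the comparison. Unlike the mice's lost preference, however, our signal is still in the recording, so the remedy lies in the scoring.

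Record 10 seconds of baseline and 35 seconds after each addition, pipetting identically, and take peak minus baseline. Before comparing groups, fix a ceiling above untreated buffer noise and below clear agonist responses. Give each well a cutoff of its buffer mean plus three standard deviations, capped at that ceiling. Count buffer responses above the ceiling as their own outcome.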